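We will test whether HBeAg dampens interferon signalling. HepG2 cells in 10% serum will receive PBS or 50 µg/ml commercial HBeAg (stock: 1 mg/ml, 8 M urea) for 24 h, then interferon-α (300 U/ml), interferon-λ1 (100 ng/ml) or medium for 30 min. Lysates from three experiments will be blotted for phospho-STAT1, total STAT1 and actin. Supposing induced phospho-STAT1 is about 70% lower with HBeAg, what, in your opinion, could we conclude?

At face value, a 70% fall in induced phospho-STAT1, with steady total STAT1 and actin, would suggest that HBeAg inhibits signalling at or above STAT1 phosphorylation.

However, the protein brings its storage buffer with it. Reaching 50 µg/ml from 1 mg/ml is only a 20-fold dilution, so treated cells spend 24 hours in 0.4 M urea, while the PBS controls get none. That is roughly 80 times the normal plasma level. Urea enters cells, so the osmotic shock fades, but prolonged exposure at this concentration can perturb proteins, arrest growth and reduce viability. It could plausibly blunt both interferon responses by itself, and normal loading controls would not exclude this.

The comparison needs a control given the same dilution of storage buffer, plus a viability measurement. Better still, dialyse out the urea, confirm that the protein stays soluble, and use the final dialysis buffer as the control.

As designed, the experiment would show only that the urea-containing preparation lowers STAT1 phosphorylation. The effect could not be attributed to HBeAg.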